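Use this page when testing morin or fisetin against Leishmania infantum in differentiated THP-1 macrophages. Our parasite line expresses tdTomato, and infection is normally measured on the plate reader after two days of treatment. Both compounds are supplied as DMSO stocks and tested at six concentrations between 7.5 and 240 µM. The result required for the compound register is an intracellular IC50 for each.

1. Treat infected chamber slides alongside plates. These flavonol aglycones can mimic parasite fluorescence at tens of micromolar, even after washing and blank subtraction.
2. Fix, stain and count amastigotes in 200–500 macrophages per culture, because counting avoids that background.
3. Register the IC50 fitted from 100 × (1 − treated index/vehicle index), where the index is percent infected × mean amastigotes per infected cell.
4. Keep fluorescence only at doses where washed, treated, uninfected cells match vehicle and infected wells are not brightening with dose. Thresholds are poorly established, so determine ours.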